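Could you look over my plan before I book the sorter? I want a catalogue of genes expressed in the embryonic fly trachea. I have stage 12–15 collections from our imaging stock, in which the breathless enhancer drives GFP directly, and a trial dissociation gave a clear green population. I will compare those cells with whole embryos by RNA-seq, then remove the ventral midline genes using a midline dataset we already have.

Replace btl as your sole label, using another enhancer or two labels that overlap only in trachea. Besides trachea and midline, btl marks amnioserosa, lateral ectoderm and endoderm. Your eye skips those cells, but the sorter collects them, and removing midline genes leaves their transcripts behind. Expect trachealess enrichment of only around twofold, though that estimate rests on one construct.

Validate the replacement by imaging whole embryos at high gain across stages 12–15. Then compare a pilot sort with whole embryos by qPCR, and proceed if tracheal markers rise while markers of those other tissues fall.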